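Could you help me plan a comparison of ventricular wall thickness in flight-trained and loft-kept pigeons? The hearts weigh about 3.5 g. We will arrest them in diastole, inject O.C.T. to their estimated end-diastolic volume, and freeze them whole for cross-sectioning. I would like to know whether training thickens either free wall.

Your measurements come from walls that stiffen around freezing medium, whose expansion probably explains why even one stroke volume can split the right ventricle. An end-diastolic fill is roughly three times too large. Instead, weigh each heart and give each ventricle half its predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, with heart mass M in grams. At 3.5 g, that is 0.33 mL, enough to outline the cavity. This fraction has limited support, so section spare pigeon hearts first, lower it if they tear, and then apply one fraction to both groups.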